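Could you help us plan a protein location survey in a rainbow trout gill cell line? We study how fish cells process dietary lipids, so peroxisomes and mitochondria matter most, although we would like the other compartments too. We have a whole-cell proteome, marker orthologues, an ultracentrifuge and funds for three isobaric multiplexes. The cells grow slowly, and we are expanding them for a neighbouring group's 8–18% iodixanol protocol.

Location profiles arise because each protein travels with its organelle into a series of fractions. An equilibrium gradient distributes organelles by density, while successive spins distribute them by a rate proportional to diameter² × (particle density − medium density).

Your two organelles may band close together on the borrowed gradient. Finely stepped pelleting can distinguish them more clearly, probably because mitochondria remain larger on average after gentle lysis. It also needs only about a quarter of the cells, at some cost in overall resolution, so start there.

Homogenise gently in isotonic sucrose without detergent, and spin out unbroken cells at 200 × g. Pellet each successive supernatant, trying 1,000, 3,000, 5,000, 9,000, 12,000, 15,000, 30,000, 79,000 and 120,000 × g. The remaining liquid is your tenth fraction. None of these needs to be pure. Prepare chromatin separately if you want it as its own class.

Blot the first series for both organelles before spending any labels. The advantage is known from just one human line, and iodixanol performs differently between laboratories. If your markers coincide, try pelleting followed by a denser gradient, which works well for mouse liver and puts peroxisomes at the higher density.

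Next, give each replicate its own multiplex and normalise every protein's profile to a total of one. Look beyond the first two principal components before deciding that anything overlaps. Score each pair on full profiles as the mean Euclidean distance between marker sets divided by the mean distance within each set in turn. A ratio near one signals poor separation.

Your likeliest weak spots are peroxisomes against endoplasmic reticulum (ER), ER against plasma membrane, and lysosomes against mitochondria. Check whether endosomes follow peroxisomes too. Finally, combine unresolved classes, run the classifier and review cross-validated marker F1 scores. Plan on confident single locations for perhaps a little over a third of proteins.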